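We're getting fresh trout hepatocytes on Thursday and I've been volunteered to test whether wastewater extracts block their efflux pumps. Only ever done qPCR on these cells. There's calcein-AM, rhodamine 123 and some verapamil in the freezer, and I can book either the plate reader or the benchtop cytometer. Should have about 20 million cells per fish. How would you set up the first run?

I'd measure calcein-AM accumulation on the plate reader. Blocked pumps give brighter cells, and it needs less washing than rhodamine 123. Make Thursday mainly about getting a clear verapamil response, with one or two extracts alongside.

- Check that viability is above 85%, then seed 50,000 cells per well in serum-free L-15 in black 96-well plates, about 5 million per plate. Let them attach overnight at 15 °C without CO2.
- Run triplicates of vehicle, verapamil at 1, 3, 10 and 30 µM, and four extract dilutions. Include an extraction blank and match solvent throughout, ideally at 0.1%.
- Pretreat for 15 minutes, add freshly diluted calcein-AM to 0.25 or 0.5 µM (try both), and incubate for an hour at 15 °C in the dark.
- Wash once gently and read at about 490/520 nm, with the reader's heating off.
- Include extract-treated cells without dye to catch autofluorescence, and parallel viability wells, since toxicity lowers calcein and can hide inhibition.

Report background-subtracted signal relative to vehicle, eventually from at least three fish. A consistent 1.5-fold rise with verapamil is workable. If it's flat, try 1 µM rhodamine 123 with thorough washing, and switch to the cytometer if attachment is patchy.

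Freeze a spare pellet from each fish so you can compare the response with transporter expression by qPCR.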